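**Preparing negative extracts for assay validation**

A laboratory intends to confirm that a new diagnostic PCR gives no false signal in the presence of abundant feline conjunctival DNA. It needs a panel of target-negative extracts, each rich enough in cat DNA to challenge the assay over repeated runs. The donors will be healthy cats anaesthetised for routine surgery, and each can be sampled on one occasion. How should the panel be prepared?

Most people would reach for a cervical cytology brush, expecting its bristles to give the richest extract. That choice can sacrifice most of the available DNA. In anaesthetised cats with uninflamed eyes, a soft device, the small Copan FLOQSwab, delivers some five to six times more amplifiable host DNA on average. The difference matters here because a weak extract is an easy test. An assay may stay silent simply because there is little cat DNA for it to misprime on.

Prepare the panel as follows.

1. Examine the donors and exclude any with signs of conjunctivitis.
2. Sample the conjunctiva with the flocked swab, keeping strokes and contact time constant.
3. Store the swabs dry at −20 °C.
4. Extract with the Maxwell 16 Buccal Swab LEV kit into 50 µL, including an extraction blank.
5. Confirm that each extract is negative for the target with an established, independent assay.
6. Measure host DNA by qPCR for a single-copy gene such as albumin. Do this for every extract, because cycle thresholds range over about seven cycles between cats, and the swab does not improve on the brush in every donor.
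7. Divide the extracts that meet your host DNA requirement into aliquots. Run them in the new assay beside positive and no-template controls, and record the host DNA level at which it stays negative.

A smaller brush or another extraction could shrink or even reverse the gap. A laboratory using either should first randomise swab and brush to opposite eyes in 8 to 10 healthy cats, sample identically, and compare host cycle thresholds within each cat.

The validation report should describe the panel as a test of specificity against host DNA, and make no claim that swabs find more infections. For these donors, collect with the flocked swab and build the panel from the richest confirmed negatives.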